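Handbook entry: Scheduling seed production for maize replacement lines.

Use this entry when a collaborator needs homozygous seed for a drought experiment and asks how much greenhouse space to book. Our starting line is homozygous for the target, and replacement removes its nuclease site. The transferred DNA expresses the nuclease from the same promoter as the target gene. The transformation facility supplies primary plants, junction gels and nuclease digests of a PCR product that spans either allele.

1. Choose parents before booking space, because the wrong parents cost a generation. Half-cut plants with correct junctions look ideal, but our donor can recombine to form that junction and integrate elsewhere. Their changes may also miss the germline.
2. Score cut signal divided by total signal. Require complete cutting of the starting line, since a failed digest mimics resistance.
3. Give space first to fully resistant plants with any junction. Losing both sites probably marks the strong, early cutting that yields heritable replacement. Keep oversized junctions, since true events can be end joined on one side.
4. Fill spare places with half-cut plants, and rank mostly cut plants last.
5. Book twelve selfed offspring per parent, which gives a 97% chance of at least one homozygote from a nonchimeric heterozygote. Include several parents, because end joining alone also causes resistance and this ranking rests on little evidence.
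6. Promise a delivery date only after finding offspring that retain the junction and carry only the donor-derived allele. Check both ends by blotting and long-range PCR before bulking, since one correct junction cannot vouch for the other.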